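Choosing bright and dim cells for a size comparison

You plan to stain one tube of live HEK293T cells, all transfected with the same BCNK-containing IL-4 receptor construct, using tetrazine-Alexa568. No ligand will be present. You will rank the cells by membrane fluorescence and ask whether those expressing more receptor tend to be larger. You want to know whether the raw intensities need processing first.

**When to suspect the staining.** Tetrazine labeling of BCNK on living cells can lose speed long before every copy has reacted. That causes undercounting when dye signal is read as an absolute receptor number. It can also distort comparisons between labeling sites or ligand states, whose yields differ. Laboratories report different degrees of completion, so those applications call for a check of the labeled fraction in your own hands.

**What applies here.** All your cells carry one construct and are stained in one tube without ligand. They share the same dye exposure, and the fraction labeled does not depend on expression level. Whatever that fraction is, it scales every cell alike. A cell with twice the specific membrane signal has about twice the surface receptor density, and correction would leave the ranking unchanged.

**What to do.** Stain chilled cells with 1.6 µM dye for 5 minutes on ice and wash. Keep imaging settings fixed, and subtract the background seen in cells without BCNK. Rank the cells on the resulting intensities and compare their sizes.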